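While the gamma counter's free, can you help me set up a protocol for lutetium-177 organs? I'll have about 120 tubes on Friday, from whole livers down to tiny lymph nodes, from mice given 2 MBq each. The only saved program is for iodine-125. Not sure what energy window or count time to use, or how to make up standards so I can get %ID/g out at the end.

Make a new program with a window around the 208 keV peak, roughly 185 to 235 keV, and count for 60 seconds per tube. Allow about three hours, plus recounts.

1. Confirm the peak position with a dilute lutetium-177 sample. Record 95 to 135 keV as a second window, since adding the 113 keV peak helps with weak samples. If you copy the iodine program, remove its decay correction and isotope-specific normalisation.
2. Dilute one full dose of the actual injectate to 10 mL, using buffer with 1% BSA to limit sticking. Dispense three 100 µL aliquots, each representing 1% of the dose, or 20 kBq. Use the same tubes as for the organs, with similar fill heights.
3. Check linearity now with a dilution series from about 1 MBq to 1 kBq, because hot livers or kidneys could cause dead-time losses. Split any organs above the linear range, or recount them later with the standards. The half-life is 6.65 days.
4. Measure each syringe before and after injection, including the one used for the standard. Preweigh the tubes, place blotted tissues at the bottom, and count tails after tail vein dosing to catch missed injections.
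5. Run blanks and standards at both ends. Keep nodes apart from hot organs, and check for crosstalk with a blank beside your hottest tube.
6. Recount weak samples and blanks for 5 to 10 minutes. Well above background, 1,000 counts gives about 3% counting error and 10,000 gives 1%.

Subtract background and decay-correct everything to one time, using identical windows throughout. With these standards, %ID equals organ CPM divided by mean standard CPM. Multiply by the activity used to make the standard stock divided by that mouse's injected activity, then divide by tissue grams for %ID/g.

Weigh the nodes promptly on an analytical balance, since drying and weighing errors can easily exceed counting error. If they're too light to weigh reliably, report %ID per node.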